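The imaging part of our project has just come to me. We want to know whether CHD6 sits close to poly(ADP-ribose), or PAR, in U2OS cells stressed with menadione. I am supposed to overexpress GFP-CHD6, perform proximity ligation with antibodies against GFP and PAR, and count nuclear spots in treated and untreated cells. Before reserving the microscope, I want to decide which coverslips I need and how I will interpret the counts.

A spot needs both antigens, so low counts could mean either that CHD6 is far from PAR or that PAR is scarce. Overexpressed CHD6 strongly lowers PAR in peroxide-treated HEK293 cells, even with the degrading enzyme PARG inhibited. Yet after laser damage, overexpressing cells still make enough to recruit it. I cannot tell from either fact what menadione will do in U2OS cells, so my first coverslips must measure PAR itself.

I will express GFP-CHD6 and GFP alone, and treat each with and without menadione in the presence of 5 µM PARG inhibitor. Another pair will get the inhibitor plus 1 mM peroxide in medium for 1 hour as a reference. I will stain for PAR, image at fixed settings and score only GFP-positive nuclei, since untransfected neighbors could conceal a drop. Menadione must clearly raise PAR in GFP-only cells for the comparison to count.

If the fusion allows similar induction, I can proceed to ligation, with GFP-only and single-antibody controls and a parallel PAR stain.

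If induction is much lower, sparse spots will not argue against association, and I will provide the polymer on beads. That means lysing in NETN with protease inhibitors and 5 µM PARG inhibitor. In the cold, at 4 °C, I bind 50 µL of 10 µM biotin-PAR in PBS to streptavidin-agarose for 30 minutes. I block for 15 minutes using 500 µL of 80 µM biotin in 1 mM Tris, pH 8.8, and wash twice with NETN. Then I tumble 5 µL of packed beads with 2 mg of extract for 2 hours, wash up to five times and immunoblot for GFP. Biotin-only beads, GFP extract and CHD4 serve as controls. That would address association with added PAR, leaving proximity inside cells open.

I will reserve the first microscope session for PAR staining and hold the ligation reagents until I have scored it.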